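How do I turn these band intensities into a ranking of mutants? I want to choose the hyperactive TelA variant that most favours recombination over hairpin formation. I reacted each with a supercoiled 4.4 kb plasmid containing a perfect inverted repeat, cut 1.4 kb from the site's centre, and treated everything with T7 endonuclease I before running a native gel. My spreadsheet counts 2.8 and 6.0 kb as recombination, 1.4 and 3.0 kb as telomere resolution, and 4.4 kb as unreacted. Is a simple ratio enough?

Bands at 1.4 and 3.0 kb arise by two routes in your samples. TelA makes them through ordinary telomere resolution, and T7 endonuclease I releases them from junctions. When hyperactive TelA forms junctions at a perfect inverted repeat, even mild digestion gives mainly single arms, apparently by severing all four strands. Your ratio would therefore score much of the recombination as resolution and could bury your best variant.

Base the ranking on linearized samples without nuclease, comparing the slow species with the arm-length bands. Then validate each slow species by purifying it and running it with and without digestion. Expect mostly 1.4 and 3.0 kb, appearing only with nuclease, plus weaker two-arm products at 2.8, 4.4 and 6.0 kb. Your current "unreacted" band conceals one of these. Digest unreacted linear plasmid too, to exclude cutting at the site itself.

An asymmetric centre will not dependably fix the spreadsheet, since single arms can still dominate. This behaviour is known only from one lab's qualitative gels, and proportions vary, so check each variant instead of applying a correction factor.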